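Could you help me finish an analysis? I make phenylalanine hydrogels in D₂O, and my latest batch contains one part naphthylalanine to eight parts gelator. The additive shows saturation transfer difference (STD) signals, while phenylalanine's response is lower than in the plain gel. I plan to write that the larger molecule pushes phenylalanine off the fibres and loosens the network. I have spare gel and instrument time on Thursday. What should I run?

That conclusion could get the stiffness backwards. Fibres have no fixed site count, so even a bulky, exchanging additive may build into them, and gelator STD can fall whether they stiffen or soften.

On Thursday, compare settled gels at matched phenylalanine concentration. Integrate fully relaxed proton spectra against a coaxial standard and calculate solid fraction = 1 − visible/total. Then record carbon-13 cross-polarisation magic angle spinning spectra on wet gel. Broad additive peaks with more solid phenylalanine suggest co-assembly and possible stiffening. More dissolved phenylalanine points towards softening. Confirm by rheology before writing either.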